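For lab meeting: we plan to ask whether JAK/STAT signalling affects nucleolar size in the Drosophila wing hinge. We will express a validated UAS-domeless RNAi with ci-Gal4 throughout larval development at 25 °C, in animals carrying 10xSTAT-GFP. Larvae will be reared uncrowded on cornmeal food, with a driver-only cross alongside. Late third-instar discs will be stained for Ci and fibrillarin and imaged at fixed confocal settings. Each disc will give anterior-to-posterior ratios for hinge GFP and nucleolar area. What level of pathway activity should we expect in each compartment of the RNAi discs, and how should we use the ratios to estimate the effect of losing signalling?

We start with ci-Gal4, which drives the RNAi in the anterior compartment. There we expect signalling to fall substantially, though probably not to zero, since knockdown leaves some receptor. GFP is stable, but expression of the RNAi throughout larval life makes leftover reporter a minor worry. Ci staining gives us the boundary, and the driver-only cross measures any natural asymmetry between the two sides of the hinge.

It is tempting to call the posterior wild type and read the ratio as the effect of losing signalling. For that, we need the RNAi to stay anterior, posterior cells to receive their usual amount of ligand, and their growth to be unaffected. The first is reasonable, as RNAi is essentially cell-autonomous in discs. The second is much weaker. Unpaired ligands are secreted, and Domeless binds and internalises them. If we remove the receptor from over half the disc, uncaptured ligand could spread across the boundary and raise posterior signalling, particularly nearby. We do not know the size of this effect, and matrix binding may limit its range. Stunting one compartment can also slow growth in the other, which could shrink posterior nucleoli independently of STAT.

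Now suppose anterior nucleoli do not change, while posterior ones enlarge by 25%. We get a ratio of 0.8 and wrongly infer a 20% reduction from lost signalling. Dividing by the driver-only ratio does not help, because the result is still the anterior fold change divided by the posterior fold change. Fortunately, our fixed confocal settings let us separate the two using the images already planned.

We should therefore expect low anterior activity and posterior activity that may be normal or elevated, so the ratios alone risk misestimating the effect. We compare each compartment's GFP and nucleolar area with the same compartment in stage-matched driver-only discs, using larvae as replicates. The anterior comparison is our estimate of the knockdown effect, and we use the control-normalised ratio to sharpen it only if the posterior measurements prove closely similar between genotypes.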